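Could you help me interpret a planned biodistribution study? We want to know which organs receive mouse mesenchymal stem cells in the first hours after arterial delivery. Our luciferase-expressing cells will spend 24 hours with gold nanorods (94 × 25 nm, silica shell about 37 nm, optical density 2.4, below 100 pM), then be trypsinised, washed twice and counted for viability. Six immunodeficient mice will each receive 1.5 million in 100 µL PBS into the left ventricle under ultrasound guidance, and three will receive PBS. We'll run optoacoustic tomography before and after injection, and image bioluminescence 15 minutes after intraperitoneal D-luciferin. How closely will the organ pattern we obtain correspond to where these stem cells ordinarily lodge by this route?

Your cells will carry nanorods, and early lodging depends largely on blood flow and cell size relative to capillaries, so the load deserves a quick estimate. Each coated rod occupies roughly 0.001 µm³. Even tens of thousands would add only around one percent to a cell of a few thousand cubic micrometres. Silica-coated gold is generally well tolerated at this exposure, and washing removes free particles.

With viable, well-dispersed cells, the pattern should therefore closely match ordinary lodging. Expect widespread signal, including kidneys, brain and liver, with much less lung trapping than after intravenous delivery. Use bioluminescence for the overall distribution of living cells, and the optoacoustic change from baseline to locate the denser deposits within organs.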